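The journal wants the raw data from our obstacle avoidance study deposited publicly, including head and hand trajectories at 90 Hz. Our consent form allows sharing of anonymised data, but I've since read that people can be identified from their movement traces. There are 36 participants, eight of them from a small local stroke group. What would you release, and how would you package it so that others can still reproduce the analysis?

I'd publish the derived measures and code, and put the raw trajectories under controlled access. Head and hand movements can identify people, so removing names may not meet your promise of anonymity, especially for the stroke group. Downsampling or adding noise isn't a dependable fix.

The public package, on OSF or Zenodo, should contain the trial-level measures behind your results, such as clearance and speed, plus a data dictionary, software versions and one script that rebuilds the figures and statistics. Add a few synthetic trajectories so people can test the preprocessing. Use new random IDs, and remove dates, body measurements and clinical details. If the eight stroke participants could still be recognised, publish only their group summaries and restrict their rows too.

Deposit all 36 people's traces with a repository that vets requests and requires an agreement forbidding reidentification and redistribution. First ask your ethics committee and data protection officer whether the consent covers this. If it doesn't, seek fresh consent or offer to run others' code locally.

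Write to the editor now, since journals commonly accept privacy exceptions. Once approved, your statement could read: "Derived data and code are available at [DOI]. Raw trajectories are potentially identifying and are available through [repository] under a data use agreement."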